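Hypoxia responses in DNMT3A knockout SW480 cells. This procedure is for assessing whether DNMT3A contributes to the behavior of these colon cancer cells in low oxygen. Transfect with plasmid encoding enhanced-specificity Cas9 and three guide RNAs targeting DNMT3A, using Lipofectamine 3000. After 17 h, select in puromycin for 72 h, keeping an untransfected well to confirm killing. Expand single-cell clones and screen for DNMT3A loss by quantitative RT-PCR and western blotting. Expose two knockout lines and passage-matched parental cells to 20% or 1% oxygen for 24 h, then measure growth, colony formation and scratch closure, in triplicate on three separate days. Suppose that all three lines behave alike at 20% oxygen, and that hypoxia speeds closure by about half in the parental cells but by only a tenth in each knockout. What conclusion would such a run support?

Your scratch assay measures how fast cells cover bare surface, which reflects division and survival as well as movement. Hypoxia would have to change cell numbers substantially, and differently between lines, to explain this gap. That is unlikely over a short assay, and your growth measurements will show whether it happened. Similar closure at 20% oxygen also argues against generally sick knockouts.

If DNMT3A were irrelevant, you would expect both clones to speed up roughly as the parents do, unless editing or cloning had changed something else. They share guides, so a common off-target mutation is possible. However, with transient, enhanced-specificity Cas9, it is unlikely that both would acquire damage that selectively blunts the hypoxic response. Pre-existing variation among SW480 cells is the more credible alternative, since you compare clones with a mixed population. Still, it would need to give two separate clones the same deficit while leaving their baseline behavior unchanged.

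Such a run would support the conclusion that DNMT3A contributes to hypoxia-accelerated scratch closure in SW480 cells, with its loss removing roughly four-fifths of the increase. You can reasonably attribute that to migration if growth does not differ correspondingly. Re-expressing DNMT3A would strengthen the attribution, while a methylation mechanism would need separate evidence.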